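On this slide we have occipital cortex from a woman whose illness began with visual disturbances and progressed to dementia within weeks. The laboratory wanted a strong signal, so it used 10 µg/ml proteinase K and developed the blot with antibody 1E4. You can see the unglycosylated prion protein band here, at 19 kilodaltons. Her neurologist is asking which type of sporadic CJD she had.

Ordinarily you would answer type 2, reasoning that gentle digestion could only leave fragments longer. With 1E4, however, it can make them appear shorter. Type 1 can give this very band, and so can protease-sensitive abnormal PrP. Her type is therefore undetermined.

Raise the dose through 25, 50 and 100 µg/ml, and read what persists above 25. Twenty-one kilodaltons indicates type 1, and nineteen, confirmed with 3F4, indicates type 2. The shift rests on very few brains, so trust only doses where known types read correctly and non-CJD brain is blank.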